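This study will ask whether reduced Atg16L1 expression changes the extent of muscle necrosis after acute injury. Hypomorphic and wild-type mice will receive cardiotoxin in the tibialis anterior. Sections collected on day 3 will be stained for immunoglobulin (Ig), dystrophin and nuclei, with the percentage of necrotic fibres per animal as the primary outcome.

Conventional scoring treats every Ig-positive fibre as dead, which may greatly overstate necrosis in hypomorphs. Unlike wild-types, they show Ig and internal dystrophin in most fibres outside the day-3 lesion. By day 6 that region lacks Ig and has sarcolemmal dystrophin again. This suggests survival, although the evidence is qualitative and comes from different animals at each time.

We will inspect whole sections in every group. Ig-positive fibres with normal size and shape, peripheral nuclei and no adjacent infiltrate will be recorded as leaky. Damaged fibres within the infiltrated lesion will be recorded as necrotic. Blinded scorers will set thresholds from each group's uninjured controls and report both percentages, a procedure whose accuracy remains unknown.

A second cohort will supply the corresponding region at day 6. Full-sized, Ig-negative fibres with peripheral nuclei and sarcolemmal dystrophin will indicate intact tissue. Replacement will require more small, centrally nucleated fibres than uninjured mutants have, confirmed by embryonic myosin. Leaky fibres will enter the necrotic total only if the region has been replaced.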